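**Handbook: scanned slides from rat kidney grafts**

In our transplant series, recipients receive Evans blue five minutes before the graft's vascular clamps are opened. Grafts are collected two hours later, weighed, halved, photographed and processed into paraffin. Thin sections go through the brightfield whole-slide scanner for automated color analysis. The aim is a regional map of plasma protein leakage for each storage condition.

1. **Judge overall leak from the photographs.** Blue parenchyma indicates escaped dye. Thin sections of that same tissue can show none, so a blue-pixel threshold would mostly measure blood.
2. **Immunostain one section for albumin, using peroxidase and DAB.** This reveals the protein whether or not its dye is visible.
3. **Quench peroxidase beforehand, and scan no-primary and DAB-only graft controls.** Otherwise the software may count brown produced by hemoglobin.
4. **Train the classifier on brown lumens and diffusely brown tubular cytoplasm.** Mask vessels and small droplets, since these also stain in nonischemic kidney.
5. **Export the percentage of positive tubules per zone.** A whole-slide average can hide concentrated leak at the corticomedullary boundary.
6. **Scan a neighboring unstained section to trace reflow.** Blue red cells represent blood delivered after unclamping. Dye-free capillaries suggest that blood never returned.
7. **Compare both scans with the photograph in each new series.** Evidence that leaked dye escapes detection is qualitative and comes from arterial clamping, and grafts may congest differently.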